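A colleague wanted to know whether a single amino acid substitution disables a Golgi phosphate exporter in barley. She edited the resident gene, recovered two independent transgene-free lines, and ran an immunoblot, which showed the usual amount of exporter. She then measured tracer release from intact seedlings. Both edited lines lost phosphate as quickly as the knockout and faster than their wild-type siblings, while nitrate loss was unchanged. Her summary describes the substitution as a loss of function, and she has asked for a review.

Her reading is sound. Knockout-like efflux would be ambiguous in plants producing a large surplus of the exporter, since some working protein can spill over to the cell surface and probably discharge phosphate. Here the resident gene supplies the protein, and the blot shows ordinary abundance, so there is no surplus to blame. Agreement between independent lines ties the defect to the substitution, and steady nitrate loss argues against general leakiness. She should report the fraction of tracer released for each line beside both controls and keep her conclusion as written.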